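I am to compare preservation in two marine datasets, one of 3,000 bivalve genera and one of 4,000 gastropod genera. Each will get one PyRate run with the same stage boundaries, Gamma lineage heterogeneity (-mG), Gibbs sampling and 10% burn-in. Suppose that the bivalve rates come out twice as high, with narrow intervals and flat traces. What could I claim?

Each group would have its own single run, so group and run change together. Anything peculiar to a run is common to all its samples and never shows in their spread. Chemists meet this when they make two particle formulations on different stirrers. Batches agree on each machine, but the machines themselves can shift particle size, possibly through motor or magnetic differences.

My two chains correspond to the two stirrers. I would understate the uncertainty of the contrast, and might credit shell durability with a gap created by computation.

I could claim little yet. For large datasets, Gibbs with -mG can give convincing traces at very different preservation rates from one replicate to the next, probably because the chains explore poorly. There is no correction to apply afterwards. I will run both groups without -mG, where Gibbs virtually reproduces Metropolis-Hastings, and state that variation among lineages within each group is ignored. Each gets ten age-randomised replicates with effective sample sizes over 200. I will compare groups only after their own replicates agree bin by bin.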